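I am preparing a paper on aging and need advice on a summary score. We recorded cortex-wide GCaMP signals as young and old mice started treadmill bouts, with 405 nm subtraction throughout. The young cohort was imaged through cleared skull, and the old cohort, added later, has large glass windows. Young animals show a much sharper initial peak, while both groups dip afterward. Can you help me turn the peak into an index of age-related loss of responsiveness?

Your young mice have bone where your old mice have glass. Through cleared skull, blood-related changes can give even GFP a quick peak and slow dip at running onset. Glass appears to remove mainly the peak, which could explain your apparent aging effect, and 405 nm subtraction guarantees nothing.

Image both ages under glass, each with GFP-only controls matched for age, expression, optics and speed. Process everything identically, and score only GCaMP ΔF/F clearly exceeding its control. Evidence on glass is limited, so check those controls for both peak and dip.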